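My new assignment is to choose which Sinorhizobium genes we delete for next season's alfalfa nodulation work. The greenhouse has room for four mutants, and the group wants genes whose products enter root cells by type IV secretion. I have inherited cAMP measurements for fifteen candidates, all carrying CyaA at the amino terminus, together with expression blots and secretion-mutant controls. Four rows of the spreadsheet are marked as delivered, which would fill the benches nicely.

The usual move is to take the four hits and discard the rest, but that confuses an undeliverable fusion with an undelivered protein. Although type IV signals are generally carboxy-terminal, some substrates move efficiently only with CyaA at that end. Clean blots do not settle it, and neither do relatives, which may want the opposite arrangement. I really have four supported candidates and eleven open questions.

Before committing a season, I will rebuild those eleven as candidate–CyaA, with the same promoter and backbone and no intervening stop codon. After checking expression, I will compare both versions in wild type and the secretion mutant. Uninoculated roots and CyaA alone will define background, and a known substrate must show secretion dependence.

Either version, judged alone, earns a place on the shortlist if it repeatedly clears background and drops in the mutant. Expressed double negatives get "translocation not detected", with orientations and times noted.

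The precedent is slim, and I may gain no candidates. Once I have checked, I can allocate the benches by biological interest.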